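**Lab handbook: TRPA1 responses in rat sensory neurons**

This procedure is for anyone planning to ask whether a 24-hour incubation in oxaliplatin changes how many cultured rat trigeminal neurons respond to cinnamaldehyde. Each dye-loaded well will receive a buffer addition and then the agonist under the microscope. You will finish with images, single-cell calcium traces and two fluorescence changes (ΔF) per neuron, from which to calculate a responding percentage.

Limit the responder cutoff whenever real responses to buffer drive it up. Such responses occur in one human iPSC-derived nociceptor line after 24 hours in 20 µM oxaliplatin. Their cause is unresolved, and in rat cultures they are something to check for.

1. **Lock the acquisition settings and choose a ceiling before comparing groups.** Place it above the buffer noise of untreated wells and below obvious cinnamaldehyde responses. Intensity units differ between rigs, so a borrowed number will not do.

2. **Plot each well's buffer mean + 3 SD by treatment, using one plate.** This customary cutoff assumes an inactive control. If 10% of neurons respond with size A and the rest stay at zero, the mean is 0.1A and the SD is 0.3A. The cutoff becomes A, and all weaker agonist responses are rejected.

3. **Examine the biggest buffer events in the traces and images.** Drift and movement also widen the spread. Such wells need their higher cutoff and better acquisition, because a cap would count artifacts.

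4. **Where real transients raise the cutoff, use the lesser of that cutoff and the ceiling.** Count neurons whose agonist ΔF exceeds it. This is the essential step, as it stops a few active cells from setting the bar for the whole well. It is serviceable, though neither its yield of true responders nor its superiority to other rules is established.

5. **Give the percentage whose buffer ΔF tops the ceiling as a separate result.** These neurons may respond to the second addition regardless of its contents.

6. **Repeat the comparison uncapped and at several ceilings, with and without those neurons.** This reveals whether scoring drives the conclusion, although it cannot explain the activity.

7. **Do not substitute tetrodotoxin without validating it.** At 3 µM it removes buffer responses and spares TRPV1 in the human cells, but that does not establish that it spares TRPA1.

Retain the customary cutoff when capping leaves the counts unchanged. When you do cap, claim only differences that survive a change of ceiling and the removal of buffer responders.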